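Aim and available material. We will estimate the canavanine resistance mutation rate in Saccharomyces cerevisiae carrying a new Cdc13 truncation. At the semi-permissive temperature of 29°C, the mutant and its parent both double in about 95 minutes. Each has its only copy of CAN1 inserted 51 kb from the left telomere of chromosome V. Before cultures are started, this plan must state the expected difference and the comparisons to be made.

Prediction and analysis. We expect an increase of about fourfold. Matching doubling times cannot justify predicting no change, because a few cells with long, highly mutable single-stranded tracts can supply most resistant colonies without slowing the culture.

We will also place CAN1 near 75 and 110 kb in separate strains, expecting roughly a doubling and no increase, respectively. At each position, mutant and parental median rates will be compared with 95% confidence intervals, using at least twelve cultures each and more at 75 kb. These positions will recalibrate expectations drawn from a single allele and arm.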